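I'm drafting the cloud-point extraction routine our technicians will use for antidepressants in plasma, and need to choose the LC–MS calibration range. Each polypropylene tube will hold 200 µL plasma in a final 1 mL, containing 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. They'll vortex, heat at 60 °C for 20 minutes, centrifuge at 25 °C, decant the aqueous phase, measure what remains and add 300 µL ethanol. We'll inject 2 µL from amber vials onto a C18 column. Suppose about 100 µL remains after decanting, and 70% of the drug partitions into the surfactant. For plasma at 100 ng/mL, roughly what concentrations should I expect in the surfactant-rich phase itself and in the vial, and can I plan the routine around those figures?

We start with 20 ng of drug in 200 µL of plasma, and 70% extraction gives us 14 ng. In 100 µL that is 140 ng/mL, and adding 300 µL of ethanol brings it to about 35 ng/mL. The large enrichments associated with cloud-point extraction come from large water samples, so we should not expect them here.

Could the phases remix during centrifugation? Triton X-114 clouds at about 23 °C in water, uncomfortably near our 25 °C, but this much salt should lower that threshold. Salt also makes the aqueous phase denser, which could hinder settling, yet your supposed 100 µL after decanting implies a workable separation. Protein binding and drug ionization at pH 6.8 are already included in the 70%, so we should not correct for them again.

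The detector is harder to dismiss. Surfactant extracts that suit optical detection can be troublesome in electrospray. Taking 6% as weight per volume, we have 60 mg of Triton per tube. If most is retained, the vial holds up to 15% surfactant, or 300 µg per injection. That leaves the drug concentration unchanged, but risks ion suppression and source fouling. C18 may well elute the antidepressants ahead of most of the Triton, so we cannot predict a signal loss, only that we should check for one.

We can confidently plan around roughly 140 ng/mL in the surfactant-rich phase and 35 ng/mL in the vial, given your assumptions. An assumed plasma range of 10 to 500 ng/mL would thus mean 3.5 to 175 ng/mL in the vial. Since the signal is less certain than the concentration, we should calibrate with spiked plasma carried through the whole extraction. Before handover, we should also infuse the drugs after the column during successive blank extract injections, to confirm that their retention times avoid any suppression zone.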